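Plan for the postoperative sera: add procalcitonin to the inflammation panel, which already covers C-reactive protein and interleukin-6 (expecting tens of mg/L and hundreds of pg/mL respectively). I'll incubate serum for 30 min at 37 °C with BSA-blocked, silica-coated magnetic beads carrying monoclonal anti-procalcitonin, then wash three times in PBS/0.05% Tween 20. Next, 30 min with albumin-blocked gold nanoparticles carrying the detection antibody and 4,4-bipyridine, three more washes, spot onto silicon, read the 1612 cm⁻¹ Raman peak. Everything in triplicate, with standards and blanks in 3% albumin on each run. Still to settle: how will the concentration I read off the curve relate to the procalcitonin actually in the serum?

Within the calibrated range, the reading should approximate the serum procalcitonin concentration, with any offset from the albumin calibrators measured by spike recovery.

The signal requires two antibodies to bind the same molecule. C-reactive protein will be roughly ten thousand times more abundant by mass than procalcitonin at a few ng/mL, so could it contribute? It would have to survive the washes on blocked beads and then retain the gold probe too. Neither it nor interleukin-6 is structurally related to procalcitonin, so appreciable signal from either is unlikely. Washing before adding the probe also removes free antigen, largely preventing a high-dose hook effect.

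Albumin at 3% approximates the protein background of serum, although capture efficiency may differ somewhat. During setup, I'll spike a few sera and check for roughly 80–120% recovery and proportional results on dilution. For the samples, I'll average the triplicate 1612 cm⁻¹ intensities, subtract the blank and interpolate on that run's curve. Anything above the top standard will be diluted, rerun and corrected for dilution.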